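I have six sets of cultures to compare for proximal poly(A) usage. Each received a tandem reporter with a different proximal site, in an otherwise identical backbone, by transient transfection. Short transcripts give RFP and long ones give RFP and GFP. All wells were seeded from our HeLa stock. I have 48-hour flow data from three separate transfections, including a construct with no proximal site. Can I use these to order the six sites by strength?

Every well contains the same HeLa line, so your comparison is between sites in a shared cellular background. Transient reporters become a concern when you compare different lines, because they can obscure a real difference that piggyBac integration would expose. Your question involves no such comparison, and the data you have are suitable.

Gate on live, single, RFP-positive cells, using the same settings throughout. Calculate log2(RFP/GFP) for each cell and take the median for each well. Subtract the median for the construct with no proximal site from the same run. Then average the three transfections and order the sites, with the highest value marking the strongest. Use the transfections as replicates when estimating uncertainty, and leave neighbouring sites unresolved if their order changes between runs.

Check that GFP stays above the untransfected background. Strong proximal sites leave very little long transcript, so two of them may be indistinguishable at the detection floor.

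You can then report the order as site strength in HeLa, without making stable pools.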